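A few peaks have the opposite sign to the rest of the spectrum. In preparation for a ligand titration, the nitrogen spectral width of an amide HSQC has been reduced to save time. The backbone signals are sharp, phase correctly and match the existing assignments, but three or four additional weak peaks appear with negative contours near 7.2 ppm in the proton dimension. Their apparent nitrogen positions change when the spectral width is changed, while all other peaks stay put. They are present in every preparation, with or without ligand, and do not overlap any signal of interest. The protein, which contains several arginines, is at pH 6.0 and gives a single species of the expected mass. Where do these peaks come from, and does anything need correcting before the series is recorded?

These are almost certainly aliased arginine side-chain NεH signals, and nothing needs correcting. Their nitrogens resonate near 85 ppm, outside your window, so their apparent positions depend on the spectral width. With the usual half-dwell initial delay, peaks aliased once are inverted. They are visible because exchange is slow enough at pH 6.0, and weak partly because they are far off resonance.

1. For confirmation, subtract the nitrogen spectral width in ppm from their apparent shifts, which should give about 85 ppm.
2. Keep the width and carrier fixed throughout the series so they stay clear of backbone peaks, which they could partly cancel.
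3. Label them as aliased and exclude them from the backbone analysis, but watch them, since a shift could indicate an arginine contacting the ligand.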